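A virologist comparing a mutant with its repaired control naturally assumes that they differ at one gene. Yet isolating and propagating stocks can fix other mutations throughout their genomes. These pass unseen when only the target is sequenced, and may create or conceal the effect attributed to it.

A fly geneticist puts similar faith in the inbred stock from which a mutant came. That stock's eggs may themselves hatch poorly, apparently arresting very early. A mutation that damages embryos at another stage then seems harmless, because the totals look alike.

In both cases, the reference has biology of its own that enters the comparison unannounced.

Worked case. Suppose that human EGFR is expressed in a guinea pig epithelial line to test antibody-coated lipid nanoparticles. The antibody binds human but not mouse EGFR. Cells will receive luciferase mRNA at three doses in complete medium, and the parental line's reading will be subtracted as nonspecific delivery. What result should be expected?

Here again, a reference is defined by a single engineered difference, so anything else it does will be misassigned. The guinea pig's own EGFR is the counterpart of the unsequenced mutations. As with unhatched eggs, one total may also conceal two processes: nonspecific uptake and entry through that receptor. Sequencing would not separate them, because the issue is whether a normal protein binds the antibody.

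One rodent does not predict another. Cetuximab misses mouse EGFR, yet blocks a small targeted signal in hamster J cells, probably by occupying hamster EGFR. For guinea pig cells this is only a suspicion. If it holds, nonspecific delivery will be overestimated and receptor-dependent delivery underestimated.

To settle it, measure each line unblocked (U) and blocked (B), correcting both for vehicle. Block with free targeting antibody, titrated to maximal inhibition and maintained from an hour before dosing. Within each line, U − B estimates receptor-dependent delivery. A reproducibly positive parental value points to the guinea pig receptor, and knockdown or knockout should remove it if that explanation is right.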